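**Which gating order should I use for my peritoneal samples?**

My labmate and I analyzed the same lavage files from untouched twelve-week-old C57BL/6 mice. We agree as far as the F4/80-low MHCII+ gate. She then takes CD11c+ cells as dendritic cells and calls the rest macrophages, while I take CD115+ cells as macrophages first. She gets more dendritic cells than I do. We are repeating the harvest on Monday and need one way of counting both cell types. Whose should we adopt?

Neither order works, because you are each claiming the whole CD115+ CD11c+ quadrant, and it holds both cell types. Her count includes macrophages among the dendritic cells, while yours does the reverse. Your two answers roughly bracket the real one.

On Monday, add an intracellular RELMα stain after cold surface staining, fixation and permeabilization. Don't bother trying to settle it with CD64 or CD206, as neither separates these cells cleanly. Place the RELMα gate using a fluorescence-minus-one tube that was also fixed and permeabilized.

Keep CD115-only cells as macrophages and CD11c-only cells as dendritic cells. Within the disputed quadrant, RELMα positives go to the macrophages and negatives go to the dendritic cells. Do that for every mouse without borrowing an average ratio. Your CD11c-only cells should show almost no RELMα, and any Ly6C+ cells in the disputed negative fraction are likely maturing monocytes.

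The dendritic label comes from modest chimera evidence in resting animals, so don't claim purity. If your conclusion hinges on it, check that the fraction needs Flt3L.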